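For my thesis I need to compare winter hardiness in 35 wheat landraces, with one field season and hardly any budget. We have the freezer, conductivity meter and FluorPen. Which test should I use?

I'd use electrolyte leakage on cold-hardened leaves as your main test, backed by winter survival in the field. It costs little and gives a quantitative ranking even if the winter is too mild to kill anything. It measures freezing tolerance, which is a major part of winter hardiness, so describe it that way in the thesis.

Sow three randomized blocks of short rows, including known hardy and tender checks, and count plants in autumn and after spring regrowth. Sample for leakage after four to six weeks of cold weather. Run a pilot on the checks first to choose the temperatures and log what your freezer really does.

Put three rinsed 2 cm segments from the youngest fully expanded leaves in each tube with a few drops of deionized water. Hold at -2 °C, add a small ice chip to prevent supercooling, then cool at about 2 °C per hour. Remove sets at around -6, -9, -12, -15 and -18 °C, keeping an unfrozen control in the fridge. With a basic freezer, an insulated box and temperature logger will help you slow and track the cooling. Each block needs about 220 tubes, so run one complete block at a time.

Thaw overnight at 4 °C, add 10 mL of deionized water, shake for a fixed time, such as overnight, and read conductivity. Boil for 30 minutes, cool to the same temperature, shake and read again. Express the first reading as a fraction of the second, correct for controls, and fit a sigmoid to estimate the temperature causing 50% injury. Expect to separate broad groups more reliably than close neighbors.

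The FluorPen is better if labor is your limit and your winters are cold. Sample in late winter, after weeks of frost and before spring growth, since fluorescence of freshly hardened leaves predicts survival poorly. Bag ten undamaged leaves per landrace with ice, cool in darkness at 1.5 °C per hour to -18 °C, hold four hours and rewarm at the same rate. Dark-adapt for 30 minutes at room temperature and record OJIP curves, keeping recovery conditions identical. Rank on reaction center density, trapping and electron transport per leaf area (RC/CS, TRo/CS and ETo/CS), where higher means hardier. As a rough screen, all should correlate negatively with dissipation (DIo/CS) across landraces. If they don't, resample later.

Crown freezing with three weeks of regrowth is closest to real survival, but needs many plants and growing space. If you can, use it on your five best and five worst landraces as validation.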